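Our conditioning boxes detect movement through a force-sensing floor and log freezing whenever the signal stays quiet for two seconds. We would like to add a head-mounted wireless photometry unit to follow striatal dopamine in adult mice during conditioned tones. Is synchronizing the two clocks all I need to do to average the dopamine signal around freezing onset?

Your floor produces a freezing event whenever the mouse stops moving, whatever its reason for stopping. Adult male C57BL/6N mice fitted with a W2100 transmitter move with effort and sit with it resting on the floor or wall, and in that posture rest looks like freezing. I can't say whether your unit will have that effect, but if so, your averages would mix the two.

Put a camera beside the box. Give three or four implanted, unconditioned mice a complete session with the unit and another without, counterbalanced for order. Compare total immobility and time spent propping, looking for a lowered nose or tilted head. If the unit increases either, try reducing or supporting the load, and let a second round of filming decide whether that helped.

Persistent propping means taking freezing from separate mice run identically without units, and analyzing dopamine as tone versus baseline. That sacrifices onset averages and leaves equal learning unconfirmed. Build the onset analysis only once your equipped mice show normal posture and mobility.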